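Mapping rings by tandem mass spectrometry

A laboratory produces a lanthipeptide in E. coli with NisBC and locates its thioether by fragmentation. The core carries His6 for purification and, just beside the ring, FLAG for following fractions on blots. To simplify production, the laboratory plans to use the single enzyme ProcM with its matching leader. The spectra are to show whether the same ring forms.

Reconsider the tags whenever the synthetase changes. Although the spectrometer needs no epitope, the enzyme meets it as part of the substrate. Highly charged FLAG can suit NisBC yet prevent cyclization by ProcM, however promiscuous that enzyme is with natural cores. Prepare the ProcM precursor with His6 and the more neutral HA, and analyze any FLAG version alongside it. Look for a loss of 18 Da per dehydration, then confirm closure by fragmentation, because cyclization leaves mass unchanged. Support for this tag preference is narrow, so let the paired spectra settle it for your core.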